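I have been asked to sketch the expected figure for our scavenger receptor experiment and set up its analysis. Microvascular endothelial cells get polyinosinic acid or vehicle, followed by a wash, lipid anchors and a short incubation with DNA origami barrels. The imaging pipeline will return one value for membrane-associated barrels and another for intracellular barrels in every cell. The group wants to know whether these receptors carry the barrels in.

My instinct is to draw a shorter inside bar and a taller outside bar. But that takes for granted that pretreated cells capture barrels normally. Inhibitors can depress binding too, and a synthetic anchor is no guarantee against that. I will draw both bars below control, with no number on the surface drop. The precedent is thin and concerns spheres, so our own surface data must settle it.

This also means that a dim interior cannot establish receptor involvement. After removing background, I need two treated-to-vehicle ratios, S for the surface and I for the interior. If they sink together, a shortage of bound barrels could be the whole explanation. If I sinks much further, I have a case for impaired entry.

Simply dividing I by S would assume that uptake tracks binding proportionally, which is unsafe. I will add vehicle wells with decreasing anchor concentrations, plot inside against outside, and see whether polyinosinic acid puts cells beneath that curve. Before naming the receptors, I also want unanchored barrels and a second anchor chemistry tested.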